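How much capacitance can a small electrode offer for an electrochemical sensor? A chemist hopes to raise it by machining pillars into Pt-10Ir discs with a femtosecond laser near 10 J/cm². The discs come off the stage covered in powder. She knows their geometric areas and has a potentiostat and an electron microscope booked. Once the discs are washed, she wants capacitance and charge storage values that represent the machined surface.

A quick measurement after sonication would understate what the laser made. To see why, start with charge storage, Q = ∫|I|dt over one cycle divided by geometric area. Current arises across all wetted, connected metal, so approximately:

Q(uncleaned) = Q(texture) + Q(loose particles).

The particles detach during cycling and must be removed. However, cleaning also takes texture:

Q(cleaned) = Q(texture) − Q(broken pieces).

Capacitance follows similar bookkeeping. Electrical readings cannot separate the two losses, and a plateau with longer cleaning cannot exclude early breakage. One minute of ethanol sonication can remove 5–10 µm pieces while leaving convincing pillars. CO₂ snow stabilizes about as well but removes pieces only up to 2–4 µm, preserving more performance.

The procedure follows from minimizing breakage. Spray snow at about 30° to the stage. Image identical spots before and afterward at 1,000× to 20,000×, choosing the mildest setting that clears nanoparticles. Confirm that cycling alters these surfaces much less than uncleaned controls, then select the highest Q and Randles-fit capacitance per area. The quoted sizes are only indicative, so measure them in your image pairs.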